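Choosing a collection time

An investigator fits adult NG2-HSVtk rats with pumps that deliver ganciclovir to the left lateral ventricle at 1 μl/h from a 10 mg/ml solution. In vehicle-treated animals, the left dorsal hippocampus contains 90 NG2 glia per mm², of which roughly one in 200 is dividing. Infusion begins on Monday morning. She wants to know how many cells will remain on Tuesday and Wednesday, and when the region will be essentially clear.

The usual approach estimates killing from the resting division rate and predicts weeks of gradual decline. Its flaw is that the rate changes as soon as cells die. NG2 glia proliferate to replace missing neighbors, and under continuous infusion each round of replacement supplies new targets. Recruitment appears rapid enough to expose almost every cell in two days. Even a compromise forecast of two-thirds loss therefore leaves dozens of times too many survivors.

Begin with the daily dose, which is concentration × flow × 24, or 240 μg here. At this dose, multiply control density by approximately 0.15 for one day and by less than 0.01 for two. Tuesday's sections should hold about 14 cells per mm², with considerable variation, and Wednesday's should hold fewer than one. Wednesday is the appropriate collection day.

The evidence is limited, and laboratories do not all agree. Confirm the loss by counting cells that express both NG2 and Olig2 in each hemisphere. Do not extend this timetable to systemic dosing or to regions far from the ventricle.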